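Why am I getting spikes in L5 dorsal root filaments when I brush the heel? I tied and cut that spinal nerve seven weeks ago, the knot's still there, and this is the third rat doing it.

Most likely, L5 axons have regenerated. An intact knot doesn't exclude that, because sprouts can emerge just proximal to it, grow around it and rejoin the sciatic nerve. At up to about 4 mm a day, they can reach the heel in three to four weeks, so seven is ample.

The next possibility is a consistent level error: either you tied L6 or you're recording from L4. Less likely, you're picking up a neighboring root, or brushing moves the leg and tugs a mechanosensitive neuroma.

I'd sort these out in the next rat, in this order.

1. Immobilize the leg and stimulate the heel electrically. A matching spike at fixed latency shows a real connection from the skin and excludes tugging. Unusually slow conduction for a brush unit favors regeneration, but don't classify these fibers by velocity, since their myelination is changing.
2. Lift the filament clear of other roots under oil and remove pooled fluid. If the spikes vanish while other units remain, suspect pickup.
3. While holding a responsive unit, put a small pledget of 2% lidocaine just distal to the old injury, or free the stump and recut it with all regrowth, which avoids drug spread. Losing the response means that axons cross the lesion. If it persists, cut the L4 spinal nerve, where silence points to the wrong root or pickup.
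4. Afterward, trace the recorded root through its ganglion to see whether it leads to the knot, counting levels from the last rib and sacrum. If you kept the earlier rats' tissue, start here.

Before any recutting, look for a bridge on the ventral side of the knot under the dissecting scope. It starts out translucent and easy to miss, then whitens. Neurofilament staining will show whether it contains axons. To distinguish regrowth from an incomplete cut, record from a rat within a week of surgery, when only spared fibers could respond to the heel.

For regrowth, you can ligate twice and remove 2 to 3 mm of nerve between the ties, but axons may bypass that too, so check that sciatic stimulation no longer activates the root. Recording in the first week or recutting just beforehand is surer, though recutting also removes most spontaneous L5 firing. Meanwhile, analyze these three separately, since you can't assume their L5 neurons were disconnected from skin.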